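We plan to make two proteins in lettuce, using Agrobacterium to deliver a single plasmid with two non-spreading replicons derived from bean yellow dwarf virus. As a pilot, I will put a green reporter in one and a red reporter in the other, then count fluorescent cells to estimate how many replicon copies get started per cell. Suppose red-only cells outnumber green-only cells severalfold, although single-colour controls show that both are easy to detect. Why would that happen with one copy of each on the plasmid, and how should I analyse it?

With independent founders, the two single-colour classes are similar in size only when the colours contribute similar shares. Your counts would therefore point to unequal shares, which also make double-positive cells rarer and mimic a tighter bottleneck.

This happens with a linked tomato yellow leaf curl virus construct in Nicotiana benthamiana, where assuming 50:50 can underestimate founders by up to about half. Nobody knows why the shares differ. The inserts might affect replication differently, but that alone would not explain why the same replicons are nearly balanced on separate plasmids. The plasmid might instead supply intact replicons unequally. Neither explanation, nor that size of error, can be assumed for lettuce.

Count green-only (G), red-only (R) and double-positive (B) cells. Under a Poisson model, green founders average ln(1 + B/R) and red founders average ln(1 + B/G). Add these for the total, and divide each by the total for its share. The recipe is workable, though its accuracy against known founder numbers isn't established.

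Reordering the replicons might change the imbalance, but is no proven fix. Estimate both total and share for every construct you try.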